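Expanding natural killer cells with growth signals is meant to provide enough for transfer into mice. Cells stimulated until harvest, however, can cause rapid weight loss in the recipients, probably because their activation survives washing.

Melanoma cells are also marked by their time in culture. After crowding they form tumours poorly, despite high viability, probably because they have shifted towards slower growth. Both preparations take an acquired condition into a new environment.

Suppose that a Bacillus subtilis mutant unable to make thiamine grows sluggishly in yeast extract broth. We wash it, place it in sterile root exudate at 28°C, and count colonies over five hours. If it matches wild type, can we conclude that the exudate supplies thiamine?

This test also follows directly on culture, so it may reflect the culture more than the destination. The broth stands where the stimulation or crowding stood, and the exudate replaces the mouse. What persists here could be a stock of reusable vitamin, for which the roots would get the credit. Rest can calm killer cells, but a stock is diluted by growth.

Sluggishness in broth does not show that the stock is gone, since a mutant may retain enough for hours of normal multiplication elsewhere. For Bacillus this is a suspicion to test. Grow both strains in defined medium with ample thiamine, and with a level that restricts yield while preserving viability. Repeat the assay for longer, with and without added thiamine. If carryover explains the match, the depleted mutant should lag unless thiamine is restored.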